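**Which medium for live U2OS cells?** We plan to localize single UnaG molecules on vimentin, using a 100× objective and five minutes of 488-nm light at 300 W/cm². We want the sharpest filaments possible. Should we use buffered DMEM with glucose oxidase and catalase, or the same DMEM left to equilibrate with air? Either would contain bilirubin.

**Best answer.** Your label is switched off by a reaction between light and oxygen. Needing such a reaction doesn't mean needing it at full speed, since a molecule that goes dark sooner gives fewer photons to locate it by. In air, UnaG's bilirubin oxidizes so quickly that you should expect missed molecules and blurrier filaments.

Take the first option. UnaG keeps blinking with the scavenger, and switches off about five times more slowly. Use phenol-red-free DMEM with 75 mM HEPES at pH 8 and 2% glucose, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. This also protects Cos7 cells from the light, probably by reducing reactive oxygen species. For U2OS that is only a reasonable hope, so follow movement and viability in lit and unlit cells for several hours.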